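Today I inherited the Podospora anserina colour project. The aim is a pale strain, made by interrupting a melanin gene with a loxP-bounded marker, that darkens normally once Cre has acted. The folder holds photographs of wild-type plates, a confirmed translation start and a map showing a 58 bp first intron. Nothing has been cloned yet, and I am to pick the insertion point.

Most people would reach for that intron and carefully avoid its splice signals. Yet Cre leaves at least 34 bp behind, which in an intron this small could keep my colonies pale even after perfect excision.

I will instead insert roughly 7 bp ahead of the start codon, keeping every native base and adding no new start. Either position can shut melanin off, but the upstream remnant is likelier to allow normal darkening. Findings are sparse and inconsistent across labs, so I will follow genotyped excisants alongside wild type for both timing and shade.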